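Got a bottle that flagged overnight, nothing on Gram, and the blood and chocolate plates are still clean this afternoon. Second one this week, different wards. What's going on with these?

Most likely they're false flags, and two in a week can be chance, but plates under a day old are too young to prove it. In rough order, I'd consider these causes:

- A high white count or overfilled bottle can produce enough CO2 to flag. Check the blood count and fill volume, and tell the ward if it's overfilled.
- A temperature swing or instrument fault can trip the sensor. See whether both bottles share a rack, lot or flag time, and call service if they cluster.
- An anaerobe or slow grower may be present, such as Fusobacterium or Campylobacter, both easily missed on Gram. Add anaerobic and microaerobic plates at 37°C today.
- Candida can be missed even on a second stain and may need 24 to 48 hours to show on plates. Check any small white colonies with a wet mount.
- Pneumococci can autolyse, leaving a blank smear and sterile plates. If the broth looks brown, try a pneumococcal antigen test on it, treating the result as presumptive.

The quickest check is the growth curve. A steep, sustained rise suggests an organism, while a drift or sudden step suggests blood cells or the instrument. Follow that with acridine orange, or a fresh Gram with carbol fuchsin counterstain.

If both checks are unconvincing, reload the bottle if your system allows and hold the plates for five days. If the curve looks real, it flags again or either patient is septic, involve the clinical microbiologist today, request fresh cultures and save broth for 16S or fungal PCR. Work in the cabinet, and ask about travel and animal exposure in case of Brucella.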